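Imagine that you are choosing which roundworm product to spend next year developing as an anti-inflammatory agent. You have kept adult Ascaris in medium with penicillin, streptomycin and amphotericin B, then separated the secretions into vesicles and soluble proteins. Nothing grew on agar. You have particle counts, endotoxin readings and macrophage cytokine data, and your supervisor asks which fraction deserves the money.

A quick ranking could credit the worm with a bacterial effect, or discard a useful fraction because bacteria masked its activity. Mycoplasma can persist under those drugs and travel with vesicles. There it pads the count you use for dosing and triggers TLR2. Your checks would miss it, because it lacks lipopolysaccharide and rarely grows on routine agar. We do not know how large the distortion is, so you cannot subtract it.

Before choosing, test saved medium by PCR and prepare fresh material with ciprofloxacin. Put 10 µg/mL into 0.9% saline with 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Wash at 37 °C, four times for fifteen minutes and three times for sixty. Halve all the doses for serum-free RPMI, and replace it daily for three days.

Now, test every harvest specifically for mycoplasma, and plate it too. Rank fractions only from harvests that clear both. The regimen itself is thinly documented, so check vesicle activity with and without ciprofloxacin before you commit your year.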